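A virologist might reasonably assume that an HIV integrase mutant which folds and catalyses normally, but cannot bind RNA, reveals what RNA binding does. However, the same residues bind the host protein INI1. Both interactions disappear, and either could explain the resulting defects.

A biochemist might likewise trust a yeast origin recognition complex mutant designed to stop ATP hydrolysis. Under stringent conditions it also loses ATP-stimulated DNA binding, so normal protein with a slowly hydrolysed ATP analogue is the better test. Both mutants bundle two losses under one label.

**Exercise**

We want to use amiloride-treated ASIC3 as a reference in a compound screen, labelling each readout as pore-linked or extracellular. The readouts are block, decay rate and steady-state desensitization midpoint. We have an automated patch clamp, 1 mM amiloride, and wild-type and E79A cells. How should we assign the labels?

**Solution**

Sorting effects by whether a mutation removes them fails when the altered part has several duties. Extracellular E79A stands where the two mutants stood: drug binding is the presumed loss, and normal desensitization is the accompanying one. Its drug-free midpoint moves substantially, so its missing amiloride shift could earn a false "extracellular" label.

As with the ATP analogue, we can leave the protein intact, although here the tool is voltage, because amiloride is charged. Measure every readout in wild type at −70 and +50 mV, with and without drug, matching calcium and internal solutions. Resolve midpoints with steps of 0.05–0.1 pH units.

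In this channel, expect positive voltage to weaken block and almost eliminate the midpoint shift, while sparing the slowing of decay. If your recordings agree, label block and shift as probably pore-linked, and slowing as probably outside the membrane field.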